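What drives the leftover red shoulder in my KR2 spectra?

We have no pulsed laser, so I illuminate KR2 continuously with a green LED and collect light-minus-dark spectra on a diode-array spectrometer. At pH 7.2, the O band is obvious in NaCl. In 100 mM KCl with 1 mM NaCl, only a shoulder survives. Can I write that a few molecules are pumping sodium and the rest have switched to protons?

Best answer: Neither claim follows yet. Potassium is itself a weak KR2 substrate and probably causes your shoulder, whatever the light source. Fill another cuvette with 1 mM sodium plus non-transported N-methyl-D-glucamine, preserving pH, ionic strength, protein concentration and illumination. Subtract its spectrum to estimate potassium's contribution. Losing O doesn't establish a switch to protons either, because that band can vary while transport stays the same. You would need current recordings across intracellular pH values. The literature is mixed, so see whether your shoulder grows with potassium while sodium stays fixed.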